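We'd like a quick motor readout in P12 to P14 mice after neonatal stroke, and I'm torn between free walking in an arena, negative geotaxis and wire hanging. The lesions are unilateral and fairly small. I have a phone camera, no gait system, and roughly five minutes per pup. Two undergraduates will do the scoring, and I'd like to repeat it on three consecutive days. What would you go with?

I'd go with wire hanging, filmed so that you can score each forelimb separately. It is quick, needs no motivation to explore, and gives you a chance of seeing asymmetry. Small unilateral lesions can leave all three tests normal at this age, though, so pilot it against shams first.

- Stretch a wire about 1.5 to 2 mm thick roughly 15 to 20 cm above soft padding. Let both forepaws grip before you release the pup.
- Run three trials with a 60 second cap and about a minute of warm rest between them. Repeat a trial only if the pup never gripped.
- Fix the phone facing the pup, at 60 frames per second or more, with both paws visible.
- Make mean hang time the primary outcome. Also record which paw lets go first, coded later relative to the lesion, and whether the hindlimbs reach the wire.
- Have both students score coded videos independently, after agreeing on rules with about ten practice clips.

Test at the same time each day and record weight and eye opening, since lighter pups can hang longer and performance changes quickly. Age and practice will be mixed together across your three days, so compare with sham littermates on the same schedule, and include pup and litter in the analysis.

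Negative geotaxis is the better choice if pups won't grip reliably. Use a 30 to 45 degree mesh slope and record turning time and direction, but expect most to turn within seconds by P12, leaving little room to detect a mild deficit. Free walking is useful for general activity or obvious circling, but many pups barely move in a clean arena, and eye opening changes their behaviour during your testing window.

If the pilot shows nothing, keep the animals for a cylinder test at three to four weeks, when they rear enough for you to measure forelimb preference with the same phone.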